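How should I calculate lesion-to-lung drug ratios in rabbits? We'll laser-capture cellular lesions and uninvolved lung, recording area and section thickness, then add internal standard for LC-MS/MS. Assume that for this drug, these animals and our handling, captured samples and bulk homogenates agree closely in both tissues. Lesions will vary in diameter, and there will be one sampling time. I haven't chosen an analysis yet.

Best answer: Unequal sample size might seem troublesome, but area and thickness let you express everything per volume.

I would normally hesitate over comparing materials that are processed before their standard goes in. If they lose different proportions along the way, calibration misses it. With microdissection, this can even swap the order of lesion and lung, probably because drug degrades or stays bound.

That requires at least one tissue to read low against its homogenate, however, and you have agreement in both under the relevant conditions. No recovery correction is needed. Convert each amount to a concentration, divide lesion by lung within each rabbit, and report the geometric mean of those ratios with its confidence interval.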